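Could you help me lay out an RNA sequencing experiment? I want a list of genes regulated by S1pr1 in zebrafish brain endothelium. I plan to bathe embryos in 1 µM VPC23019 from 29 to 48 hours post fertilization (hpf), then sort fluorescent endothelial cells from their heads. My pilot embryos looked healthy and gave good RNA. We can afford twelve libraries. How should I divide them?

Switch provisionally to 100 µM TY52156, and verify its target before making libraries. Your gene list can only be as specific as the drug. Although sold against mammalian S1PR3, TY52156 appears selective for S1pr1 in zebrafish. VPC23019 may do little at 1 µM, and at its working concentration of 50 µM it seems to inhibit S1pr2, S1pr3a and S1pr5a along with S1pr1. You could not reliably subtract the S1pr2 contribution using JTE013, which fails to rescue S1pr2 overexpression at 50 µM.

These assignments lack binding data, so check them yourself. Inject separate groups of one-cell embryos with mRNA for s1pr1 (150–300 pg), s1pr2 (20 pg), s1pr3a (300 pg) or s1pr5a (300 pg), adjusting until the defects are reproducible. Give drug or vehicle from 5.5 to 24 hpf. Proceed if the affected fraction falls only in the s1pr1 group.

Then sequence three independent pools each of vehicle, drug, control-injected and transient s1pr1 CRISPR knockout embryos. Give priority to genes that respond alike to drug and knockout.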